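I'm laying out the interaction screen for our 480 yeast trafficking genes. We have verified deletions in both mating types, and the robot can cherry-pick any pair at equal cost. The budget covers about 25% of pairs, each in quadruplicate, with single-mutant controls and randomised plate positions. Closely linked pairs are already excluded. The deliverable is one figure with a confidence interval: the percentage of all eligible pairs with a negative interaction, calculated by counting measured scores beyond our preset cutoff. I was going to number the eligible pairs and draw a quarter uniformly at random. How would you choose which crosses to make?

With 480 genes you have 114,960 pairs before the linkage exclusions, so a quarter is roughly 28,000 crosses. Those pairs are certainly not biologically alike. Some genes will be hubs, some will barely interact, and negative interactions will cluster between parallel trafficking routes. What matters is whether that unevenness can distort one overall percentage.

It would be a concern if you selected a subset of genes and crossed them all together, because catching or missing a few hubs would move the answer considerably. Drawing individual pairs gives every eligible pair the same chance, and each gene will appear in about 120 crosses. Nor does the sharing of genes between pairs invalidate the interval. You are estimating a proportion in a fixed list, and the sampling uncertainty comes from your random draw, whatever the network's structure.

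Balancing appearances per gene or stratifying by pathway could improve precision somewhat, but there is little left to gain. If 5% of pairs score negative, the 95% interval is about plus or minus 0.22 percentage points, allowing for having sampled a quarter of the list. Even at 50%, it is only about half a point either way. Favouring likely interactors would find more hits, but would bias the raw percentage, and a rectangular block of crosses saves nothing when cherry-picking costs the same.

As for variation in the measurements, verified deletions in both mating types mean that strain availability does not restrict the draw. Randomised positions guard against plate geography, single-mutant controls account for differing baseline fitness, and the linked pairs that would mimic negative interactions are gone. Noise will push some borderline scores across the cutoff, but you have defined the figure in terms of measured scores, and a complete screen would have that same property.

I would choose the crosses just as you propose. Number the eligible pairs, draw a quarter uniformly without replacement, and report the percentage of sampled pairs beyond your cutoff with the usual interval for a simple random sample.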